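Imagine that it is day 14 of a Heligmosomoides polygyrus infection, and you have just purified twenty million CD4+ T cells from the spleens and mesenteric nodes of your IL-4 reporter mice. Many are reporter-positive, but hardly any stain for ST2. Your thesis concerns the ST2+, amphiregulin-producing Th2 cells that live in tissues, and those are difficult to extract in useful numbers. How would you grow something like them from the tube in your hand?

Most of you would reach for anti-CD3/CD28, IL-4 and anti-IFN-γ, and then add IL-33. That recipe was built to prime naive cells, and yours were primed in the mouse. Trigger their antigen receptor again and you get plenty of GATA3 with very little ST2 or amphiregulin. Even with IL-33 present, you finish with fewer ST2+ cells, by proportion and by count, than if you had left the activating antibodies in the fridge. Nobody yet knows the mechanism.

So take an uncoated 12-well plate. Use all the CD4+ cells, because ST2-negative Th2 cells are useful precursors. Put 1.2 mL in each well, at half a million cells per mL, in RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Add human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL, and wait five days. You need neither IL-4 nor anti-IFN-γ. Expect about half of your IL-4-expressing cells to display ST2.

If you want more, add IL-25 and TSLP, each at 25 ng/mL. Either one alone buys you nothing, and we know less about the cells that the pair produces. Leave the arginine at its usual 1.1 mM, and keep rapamycin and polyamine synthesis inhibitors out, since they impair development.

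Now establish what you have grown. Run IL-2-only and anti-CD3/CD28 wells alongside, and compare absolute numbers of GATA3+ST2+FOXP3− cells. Test the supernatant for amphiregulin, which separates the conditions better than intracellular staining does. CCR8 should go up, and some cells should show KLRG1. The culture is still a mixture, so enrich before any bulk metabolic assay.

Finally, be modest in your thesis. This rests on one infection model, and brief antibody pulses are untested. Cells from uninfected mice barely respond. Your cells will also carry less CCR8 than real tissue cells, and their ability to take up residence remains unproven.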